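Dear student,

Hippuric acid, a blood metabolite that depends partly on gut bacteria, falls in rats given vancomycin by mouth. It also falls after repeated injections meant to leave the gut alone, possibly because some drug travels there in bile. Treat the injected rats as normal and you underrate the bacteria.

Psychologists have similar trouble with a quiet nature video. Offered as the neutral alternative to a procedure that makes people feel detached, it brings on some detachment itself, and the procedure seems less powerful. Both controls quietly do part of the treatment's job. Now to your plan.

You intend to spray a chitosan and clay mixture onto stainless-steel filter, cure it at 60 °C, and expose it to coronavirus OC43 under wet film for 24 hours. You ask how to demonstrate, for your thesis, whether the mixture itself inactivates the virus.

Uncoated filter would be your injection or your video. It can leave about 4.5 log less recoverable OC43 than plastic after that exposure, so a successful mixture might look like a failure.

Keep the bare filter, but carry three or more empty sterile plastic dishes through the identical procedure, to show how much virus is lost to time alone. Unlike the psychologists, you can't simply swap controls, because exposed steel may contribute within your coated specimens. So also let 75 µL dry on each surface in the cabinet, for roughly three hours. Steel should have little effect then. Once you see it level with plastic, the additional loss on coated filter belongs to your coating, although chitosan and clay can bind virus, so rule out simple retention before calling it inactivation.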